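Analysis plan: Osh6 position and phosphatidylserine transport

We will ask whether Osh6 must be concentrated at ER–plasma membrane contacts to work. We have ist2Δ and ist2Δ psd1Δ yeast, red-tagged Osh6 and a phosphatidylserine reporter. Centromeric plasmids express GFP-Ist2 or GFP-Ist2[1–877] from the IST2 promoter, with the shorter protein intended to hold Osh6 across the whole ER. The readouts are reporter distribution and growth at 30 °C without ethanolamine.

A quick reading would blame any transport defect on Osh6 position, when Ist2[1–877] may simply be nonfunctional. Without its plasma membrane anchor, it tends to mislocalize and apparently aggregate, even at native expression. Its disordered tail seems to need both ends attached.

The truncation will therefore be only a comparison, alongside a prenylated version that should restore tethering. For relocation, we will graft residues 704–761 onto well-behaved ER proteins, with 23 or 40 spacer residues on the ER side. These grafts are untested.

Each must pass two checks before its phenotype counts. First, in ist2Δ cells imaged beside full-length Ist2, it must follow an ER marker, including the nuclear ring. Recurrent weak signal or stray puncta will trigger redesign, since dimmer transformants are no dependable cure. Second, it must recruit more Osh6 than its binding-site mutant does. We will then score the reporter and ist2Δ psd1Δ rescue.

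Aggregation is inferred only from microscopy, and laboratories report mixed outcomes, so we will check the truncation's behavior in our own strains.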